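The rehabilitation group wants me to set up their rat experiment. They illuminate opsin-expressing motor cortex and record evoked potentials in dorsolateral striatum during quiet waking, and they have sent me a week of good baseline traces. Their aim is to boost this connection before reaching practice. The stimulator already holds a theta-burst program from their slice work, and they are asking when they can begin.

They can begin once I know the program changes these rats' responses. Some awake circuits follow the slice rules and others ignore them. Mouse orbitofrontal input to dorsomedial striatum hardly budges after theta-burst or 5 Hz, although minutes of 60 Hz depress it heavily. With so little evidence, and conflicting results across labs, I cannot assume either outcome here. I will compare several patterns the opsin can follow, tracking amplitude for 30 minutes before and afterward. My measure will be percent change per rat, minus the drift in time-matched, test-pulse-only animals.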